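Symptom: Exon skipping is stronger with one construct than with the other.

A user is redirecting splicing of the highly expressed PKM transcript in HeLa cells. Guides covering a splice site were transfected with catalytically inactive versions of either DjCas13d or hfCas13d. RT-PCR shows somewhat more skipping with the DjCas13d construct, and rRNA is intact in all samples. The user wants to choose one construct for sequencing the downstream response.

Both proteins are catalytically inactive, so they bind RNA without cutting it. The stronger construct is a reasonable choice.

Enzyme choice needs more care when active Cas13d is used for knockdown. An abundant target then switches on extensive bystander cleavage, and DjCas13d can disturb hundreds of genes despite normal-looking rRNA. In that setting, hfCas13d is preferable even with slightly less depletion. Reports on that ranking vary between laboratories, so anyone using active enzymes should check whether a targeting guide dims an untargeted reporter. Here there is no working nuclease for PKM RNA to activate, however abundant it is.

Proceed as usual:

1. Take the inactive DjCas13d construct forward.

2. Prepare at least three biological replicates with the splice-site guide and three with a non-targeting guide, using equal plasmid amounts.

3. Confirm skipping and RNA quality, then sequence and compare the two groups.

4. Check important changes with a second guide that causes the same skipping, since any guide can bind unintended sites.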